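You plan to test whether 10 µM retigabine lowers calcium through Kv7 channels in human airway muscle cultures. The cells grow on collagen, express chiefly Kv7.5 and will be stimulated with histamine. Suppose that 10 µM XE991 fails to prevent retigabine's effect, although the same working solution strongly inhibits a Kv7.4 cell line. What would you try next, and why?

Model answer

Degraded blocker is the natural first thought, but the solution works on the cell line.

The weaker assumption is that a standard treatment disables every version of its target. A partly disabled system can still deliver a large response when its output is amplified. In plant cells, for instance, slight leakage from an uninduced auxin-making gene is enough to stimulate growth.

Here, spared channels could supply the leakage and retigabine the amplification. Moving straight to calcium channel experiments might mean abandoning the correct explanation.

I would next measure the block in the airway cells themselves. XE991 at 10 µM can leave about 60% of Kv7.5 current, and retigabine can restore Kv7.5-containing channels to above their untreated current. It does little for blocked Kv7.4, so that line is a poor guide. Evidence across laboratories is inconsistent, and airway cells need their own test. I would clamp them in vehicle, XE991 and both drugs, then repeat the imaging with progressively more blocker. A shrinking retigabine response would support Kv7, whereas one that survives confirmed, near-total block would justify looking elsewhere.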